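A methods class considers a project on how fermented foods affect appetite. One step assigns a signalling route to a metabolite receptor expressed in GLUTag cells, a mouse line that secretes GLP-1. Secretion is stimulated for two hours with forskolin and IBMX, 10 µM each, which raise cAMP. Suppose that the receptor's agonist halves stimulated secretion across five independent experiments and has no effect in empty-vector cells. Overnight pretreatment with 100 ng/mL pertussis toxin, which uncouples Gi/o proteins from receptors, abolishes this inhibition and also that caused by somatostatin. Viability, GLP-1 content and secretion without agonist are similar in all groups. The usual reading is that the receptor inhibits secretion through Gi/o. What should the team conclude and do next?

The Gi/o reading depends most on the belief that pertussis toxin removes the inhibition by uncoupling this receptor, since coupling itself has not been measured. If that were false, the most plausible alternative would be a relay. The receptor would signal through another G protein and release an inhibitor, such as somatostatin, which would then act on its own Gi/o-coupled receptor. That effect would also require the introduced receptor and disappear with toxin, so the controls do not formally exclude it.

The relay needs several things to be true, however. The culture must release enough inhibitor into the medium to halve secretion within two hours, and the agonist must cause that release beyond whatever forskolin and IBMX already provoke. As a matter of background knowledge, GLUTag is an L-cell model without the neighbouring somatostatin cell population of intact gut, and Gq or Gs signalling generally promotes its GLP-1 release. Blocking a relay driven by either would therefore tend to uncover stimulation, whereas only loss of inhibition is described. Direct coupling explains the result with fewer assumptions.

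Another possibility is that overnight toxin leaves the cells unable to show inhibition, through damage, depleted stores or secretion driven to a ceiling. Similar viability, GLP-1 content and secretion without agonist argue against these explanations. An action of the agonist on some other target fails against the empty-vector result, and the lost somatostatin response shows that the toxin worked in this assay. A halving across five independent experiments is unlikely to be chance.

None of these alternatives is strong enough to justify delaying the assignment. The data do not distinguish reduced cAMP production from an action on ion channels or exocytosis, but naming the G protein family does not require that distinction.

The team can conclude with high confidence that the receptor inhibits cAMP-stimulated GLP-1 secretion through Gi/o in these GLUTag cells. It should record that assignment and move to the next step of the appetite project without adding experiments to this one.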